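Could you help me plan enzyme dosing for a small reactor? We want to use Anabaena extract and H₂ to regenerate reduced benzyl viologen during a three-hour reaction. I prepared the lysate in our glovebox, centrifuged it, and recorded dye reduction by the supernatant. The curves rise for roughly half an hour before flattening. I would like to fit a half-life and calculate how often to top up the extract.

Hold off on the fit, because those curves could make you add far more extract than necessary. A glovebox alone may not keep crude hydrogenase working. Run the supernatant through an anoxic desalting column, then add newly prepared reduced glutathione to 2.5 mM. Together, these steps can approximately double peak activity and extend turnover to hours.

They are unproven under reactor conditions, so follow original, desalted, and fully treated extract for three hours in your own mixture, alongside a glutathione-only blank. Base your dosing on the net rate the best preparation sustains.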